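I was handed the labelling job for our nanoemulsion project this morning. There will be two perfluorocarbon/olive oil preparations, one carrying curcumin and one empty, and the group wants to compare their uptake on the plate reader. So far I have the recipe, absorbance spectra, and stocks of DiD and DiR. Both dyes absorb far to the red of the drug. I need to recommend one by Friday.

A dye's brightness depends on what shares its droplet, however far apart their spectra lie. I expect curcumin to dim DiD, mimicking lower uptake, while leaving DiR about the same. That makes DiR my first candidate, though the evidence is sparse enough that I must check. For each dye, I'll make loaded and empty emulsions with identical oil, cosolvent and handling, then read resuspended dilutions at fixed gain. I'll accept a dye if (loaded − blank)/(empty − blank) stays at 1 within batch variation. If neither passes, each preparation gets its own calibration.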